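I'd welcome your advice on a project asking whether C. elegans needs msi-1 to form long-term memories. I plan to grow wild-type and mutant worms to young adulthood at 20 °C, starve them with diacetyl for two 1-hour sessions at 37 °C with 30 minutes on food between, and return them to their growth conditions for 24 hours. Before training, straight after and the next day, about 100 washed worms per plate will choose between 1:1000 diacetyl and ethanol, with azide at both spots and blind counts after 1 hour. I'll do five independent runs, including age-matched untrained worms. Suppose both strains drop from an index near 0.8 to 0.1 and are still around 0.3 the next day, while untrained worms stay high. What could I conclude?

The number I would look at first is 37 °C. Your worms grow at 20 °C, are stressed by about 30 °C, and can be killed by a few hours at 35 °C. An agar plate warms in roughly 10–30 minutes, and a tube of buffer much faster, so your two sessions deliver something like 60–120 minutes near 37 °C. That is a severe heat shock, in the range that causes lasting damage and can kill many adults. Thirty minutes on food is too short for repair, which takes hours, and deaths may continue into the next day.

Compare that with the starvation and handling. Two hours without food uses little of an adult's reserves, and gentle washes are well tolerated, so neither should depress chemotaxis a day later. Heat easily could. If your index includes all worms on the plate, disabling about 60% of them takes it from 0.8 to roughly 0.3 with no learning at all. Counting only worms that move would not solve this, because survivors may smell poorly. Partial recovery from 0.1 to 0.3 fits injury as well as it fits forgetting, and your untrained worms stay high under either explanation because they were never heated. Damage shared by both strains could also hide a real memory difference.

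You therefore could not conclude that either strain formed a long-term memory, or that msi-1 is dispensable. The likeliest reading is heat injury in both, and I would expect visibly sluggish or dead animals. Run the training at 20 °C, with matched groups given starvation without diacetyl and diacetyl with food, and check survival, movement and attraction to an unrelated odour such as benzaldehyde. If a pairing-specific loss of diacetyl attraction then lasts 24 hours in both strains, you can conclude that msi-1 is not required to form this memory.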